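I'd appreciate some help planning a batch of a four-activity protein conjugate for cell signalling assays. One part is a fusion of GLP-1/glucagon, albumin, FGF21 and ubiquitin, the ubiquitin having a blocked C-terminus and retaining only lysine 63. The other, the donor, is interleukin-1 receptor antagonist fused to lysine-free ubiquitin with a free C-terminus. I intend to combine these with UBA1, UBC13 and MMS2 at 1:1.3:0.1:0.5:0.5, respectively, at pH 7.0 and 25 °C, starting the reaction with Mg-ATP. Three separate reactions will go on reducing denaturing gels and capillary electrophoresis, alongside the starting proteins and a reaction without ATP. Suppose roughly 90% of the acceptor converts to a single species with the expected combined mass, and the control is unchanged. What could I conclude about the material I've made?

The main chemical question is where the donor attaches. Albumin and the other partners carry many lysines, and single additions at different sites would have identical masses. However, MMS2 positions the acceptor ubiquitin so that lysine 63 attacks the UBC13-bound donor, and no E3 is present to redirect transfer. Side reactions efficient enough to account for much of the product should also give multiple additions, especially with excess donor. A single species argues against that. The lysine-free donor ubiquitin and blocked acceptor C-terminus also prevent chain growth.

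Size alone cannot show that each component still signals. Mild conditions should preserve folding, but fusion could hinder receptor access, and leftover donor would contribute its own antagonist activity. About 0.4 equivalents will remain, enough to matter in an assay.

The result would support an ATP-dependent, covalent, one-to-one conjugate formed in roughly 90% conversion, almost certainly through the intended lysine 63 isopeptide bond. Survival under reducing, denaturing conditions excludes a disulfide or noncovalent complex. The batch should be purified away from enzymes, ATP and unreacted partners, then tested for GLP-1, glucagon and FGF21 signalling and IL-1 blockade against the starting proteins before being described as having all four activities.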